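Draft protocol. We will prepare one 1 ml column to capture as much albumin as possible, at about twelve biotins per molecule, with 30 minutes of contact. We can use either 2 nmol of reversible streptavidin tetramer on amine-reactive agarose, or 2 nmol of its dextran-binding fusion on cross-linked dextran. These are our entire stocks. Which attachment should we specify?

Comments. Weak retention troubles singly biotinylated targets on the fusion, but this albumin has plenty of biotins. The other thing to examine is a large anchor in a fixed bed. Anchors probably use up surface, which lets dense amine coupling bind about twice as much per ml as a saturated fusion resin.

For that to happen, there must be enough ligand to exhaust the space. Dextran accepts about 5 nmol/ml and you have only 2, so either support would carry the same number of tetramers. With density equal, efficiency decides, and the usual preference for orientation holds.

1. Apply all the fusion to 1 ml of dextran, and wash.
2. Estimate capacity as 2 nmol × 1.5 albumins per tetramer, or about 0.2 mg.
3. Load about 0.16 mg for 30 minutes, wash, and elute with biotin.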